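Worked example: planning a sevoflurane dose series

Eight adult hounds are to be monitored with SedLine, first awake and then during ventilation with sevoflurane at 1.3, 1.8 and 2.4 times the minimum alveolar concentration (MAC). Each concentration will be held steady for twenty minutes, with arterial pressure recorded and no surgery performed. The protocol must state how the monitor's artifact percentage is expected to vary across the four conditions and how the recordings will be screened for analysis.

Predict cortical suppression and movement separately for each condition. Reasoning from movement alone suggests that the deepest stage will be the cleanest, but SedLine sometimes flags heavily suppressed EEG as artifact in a perfectly still dog.

Expect moderate artifact awake and almost none at 1.3 MAC, where the EEG should be continuous. At 1.8 MAC, the result depends on whether heavy suppression has begun. At 2.4 MAC, allow for an average well above the awake value, perhaps half the record, with large differences between dogs.

This forecast rests on thin evidence in which depth is entangled with elapsed time and hypotension. With isoflurane or propofol, artifact at peak suppression can average below the awake value, and the difference is unexplained. A low reading therefore never rules out heavy suppression.

1. Run pilot recordings to locate the onset of heavy suppression and see whether it is flagged.
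2. Export raw EEG, artifact, suppression ratio and muscle activity on one time base.
3. Summarize each hound at each stage before averaging. Plot its artifact against suppression and muscle activity, without converting one index into another.
4. Examine flagged segments. A nearly flat trace with little muscle activity and acceptable impedance points to suppression and calls for a check of dose and blood pressure. High muscle activity points to movement, and poor impedance to an electrode fault.
5. Where suppression appears to be flagged, calculate 100 × suppressed time / total time from the raw trace and compare it with the monitor's ratio. See whether artifact subsides when continuous EEG returns, leaving the electrodes untouched.
6. Do not reject epochs solely for their artifact percentage, because losing the deepest periods would understate suppression. State the loss at each stage, and present the analysis with and without exclusions.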